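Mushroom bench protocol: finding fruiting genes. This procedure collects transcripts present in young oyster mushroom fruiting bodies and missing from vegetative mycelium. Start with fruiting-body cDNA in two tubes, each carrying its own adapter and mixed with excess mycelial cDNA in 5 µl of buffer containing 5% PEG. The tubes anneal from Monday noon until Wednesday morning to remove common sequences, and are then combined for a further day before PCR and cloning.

Simply combining the tubes can produce an empty PCR, falsely suggesting that no fruiting-specific transcripts exist.

1. Add 2.5 µl of 55% PEG when combining, without remelting. Reaching 15% restarts the nearly exhausted annealing, so amplifiable duplexes with both adapters can form.
2. Keep at 68 °C for 24 hours, since the remaining strands are scarce.
3. Without extra PEG, combine after about 8 hours instead, because exceeding roughly 18 risks losing the library.
4. Check product and enrichment across several durations, with and without the addition, as fungal timings may differ.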